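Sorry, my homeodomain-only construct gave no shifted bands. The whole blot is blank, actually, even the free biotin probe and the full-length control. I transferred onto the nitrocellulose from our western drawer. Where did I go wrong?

The nitrocellulose is almost certainly the problem. It holds short DNA probes very poorly under these conditions, so you need positively charged nylon, such as Hybond-N+ or Biodyne B. It's an easy mistake, and with even the free probe missing, this blot says nothing about whether your homeodomain binds.

Repeat the same reactions, soak the nylon in 0.5x TBE for ten minutes, and transfer in cold 0.5x TBE at about 380 mA for 30 to 60 minutes for a minigel, with the membrane on the positive side. Crosslink it while damp at 120 mJ/cm² with 254 nm UV. Use the kit's blocker rather than milk, whose biotin interferes with streptavidin detection.

Before spending more protein, spot a few dilutions of probe, around 1 to 20 fmol, onto a scrap of nylon, crosslink and develop it. If the spots are blank, check the probe's labelling and try fresh streptavidin-HRP and substrate. If they light up but the next blot is empty, check the transfer orientation and that the probe hasn't run off. Stop the gel with the bromophenol blue about two thirds of the way down.

A homeodomain alone is small, so look for its shift much closer to the free probe than the full-length complex. A 6 to 8% gel will help separate them.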